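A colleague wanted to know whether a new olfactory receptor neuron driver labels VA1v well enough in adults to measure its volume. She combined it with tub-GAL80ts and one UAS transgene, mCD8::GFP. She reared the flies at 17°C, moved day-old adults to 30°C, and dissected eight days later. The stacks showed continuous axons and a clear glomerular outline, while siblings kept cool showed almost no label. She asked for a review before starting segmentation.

The schedule suits her purpose, and she can segment the stacks she has.

A long, hot shift in young adults becomes a problem when it drives tetanus toxin light chain in these neurons. The toxin can make axons bead, fragment or disappear, so an apparent change in volume may reflect injury. Such experiments call for keeping the dose low, starting with about eight adult days at 17°C and then about four at 27.5°C.

In her cross, however, releasing GAL4 from GAL80ts turns on only membrane GFP. There is no toxin dose to limit. Full induction helps her, because a bright membrane label makes the boundary easier to trace, and the cool siblings show that repression was working. Repeating the work with older flies and a milder shift would cost time and could give dimmer images.

She should confirm the glomerulus by its position, outline it through each stack with a consistent boundary rule, and multiply the summed areas by the section spacing. Her report should state age, sex and temperature as usual.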